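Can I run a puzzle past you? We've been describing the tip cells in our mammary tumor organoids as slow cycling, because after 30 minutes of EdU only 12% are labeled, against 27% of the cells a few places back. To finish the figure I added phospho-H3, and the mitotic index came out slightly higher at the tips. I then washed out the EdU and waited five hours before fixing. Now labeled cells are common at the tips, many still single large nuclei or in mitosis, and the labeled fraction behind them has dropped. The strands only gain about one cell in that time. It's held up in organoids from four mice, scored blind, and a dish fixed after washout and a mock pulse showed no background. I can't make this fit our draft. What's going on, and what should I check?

My best bet is that cells are trading places in step with the cell cycle: they replicate DNA behind the tip, move forward in G2, and often divide at the front. That would give you little EdU at the tips but plenty of mitoses. This drift may not occur in every model, so confirm it in yours.

The chase is your strongest evidence. Division of the original labeled tip cells would produce small pairs, whereas you see large single nuclei and mitoses, about when labeled cells should be in G2 or M. Lingering EdU wouldn't explain the drop behind, and one added cell per strand suggests rearrangement more than growth. The main alternative is that only nuclei shift, while the same cell keeps the leading protrusion.

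I'd check in this order:

1. Reanalyze your existing images. Plot labeled fraction by position at both times, counting likely sister pairs once. Gains at the front should roughly balance losses behind. Integrated DNA stain should also show tips enriched for 4N, EdU-negative nuclei straight after the pulse. Plot this G2 fraction over the S fraction by position: it should be flat with fixed positions and uniform phase lengths, and rise tipward with drift.

2. Film the strands, which is the decisive test. Use a nuclear label and a mosaic membrane label, imaging every 10 minutes for 12 to 24 hours. Record who leads, for how long, and where the daughters go, and count divisions per cell-hour at each position to exclude slower mitosis at tips. A PCNA reporter would add phase, whereas two-color FUCCI pools S with G2 and can hide the pattern. Watch whether G2 cells actively overtake or simply inherit the lead when the previous leader rounds up. Single tracks are noisy, so align about a hundred backward from division and average signed velocity relative to the tip.

3. If live imaging is impractical, fix at 0, 2, 5 and 8 hours of chase and look for a wave of label moving forward. Adding BrdU for the last 30 minutes separates earlier from current S phase, provided your antibody doesn't recognize EdU, as with clone MoBU-1.

I'd take "slow cycling" out of the draft, since a short pulse measures the fraction in S phase rather than cycle speed. For now, you can say that the tip position is depleted of S-phase cells and that the chase suggests replacement from behind.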